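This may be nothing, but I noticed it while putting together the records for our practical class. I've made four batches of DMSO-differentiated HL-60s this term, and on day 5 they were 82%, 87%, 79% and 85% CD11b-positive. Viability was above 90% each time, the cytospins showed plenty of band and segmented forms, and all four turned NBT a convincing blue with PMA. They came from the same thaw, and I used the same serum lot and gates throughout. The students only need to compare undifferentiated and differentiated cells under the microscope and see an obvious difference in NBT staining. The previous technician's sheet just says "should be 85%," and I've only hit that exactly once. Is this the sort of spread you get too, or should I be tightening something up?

That spread is normal for DMSO-differentiated HL-60s, and there's nothing to tighten. Your batches average 83%, and a few points either way is ordinary variation in culture and staining. With good viability, band and segmented forms, and convincing NBT staining, all four give the students exactly what they need.

I'd read the old 85% as a typical value and update the sheet to say, "Usually about 80 to 90% CD11b-positive on day 5 (79 to 87% across four batches this term). Suitable for class if viability is above 90% and morphology and NBT clearly differ from undifferentiated cells." That will save the next person the same doubt.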